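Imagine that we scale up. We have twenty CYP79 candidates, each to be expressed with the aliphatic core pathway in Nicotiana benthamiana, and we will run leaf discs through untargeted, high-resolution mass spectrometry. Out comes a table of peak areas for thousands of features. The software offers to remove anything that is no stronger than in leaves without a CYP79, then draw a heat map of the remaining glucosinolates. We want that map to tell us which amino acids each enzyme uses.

Turn that filter off. It treats the control leaf as though its contents were present in every sample, and these leaves don't work that way. With this pathway and no CYP79, expect around a nanomole of benzyl glucosinolate per gram. Add CYP79D2 and it becomes undetectable. Now picture a candidate that removes the background and makes a nanomole of its own. Your software throws that activity away, and better mass resolution won't rescue it, because the molecule is the same whoever made it.

So what goes on the plate? You keep the no-CYP79 leaves, and you add leaves with an active CYP79 that doesn't use the amino acid you're asking about. For phenylalanine, take CYP79D2. Every mix gets the same downstream strains at the same doses. If you want chain elongation genes, make that a separate treatment, because products can go missing in the bigger mix.

Next, integrate every glucosinolate in both controls as well as the candidates. Calibrate with standards, and make sure your detection limit, including the peak-picking threshold, sits well below the background.

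Call the candidate's mean M and the no-CYP79 mean B. Is M significantly greater? Then adding the enzyme increases that product, since suppression can't give you extra. Is M enormous by comparison, or is the product missing from the control? Then subtract freely. For everything else, write down two numbers. The lower is M minus B, or zero if that's negative. The upper is M itself. Sampling error aside, the enzyme's contribution lies between them, so long as it doesn't raise the host's own production.

Notice that when M equals B, your range runs from nothing to everything. So draw the heat map from unsubtracted values, give each control its own row, put the pathway in the title, and mark those cells unresolved. Then pick the ones you care about and assay them directly, beginning with microsomes, that one amino acid, and a measurement of the oxime.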